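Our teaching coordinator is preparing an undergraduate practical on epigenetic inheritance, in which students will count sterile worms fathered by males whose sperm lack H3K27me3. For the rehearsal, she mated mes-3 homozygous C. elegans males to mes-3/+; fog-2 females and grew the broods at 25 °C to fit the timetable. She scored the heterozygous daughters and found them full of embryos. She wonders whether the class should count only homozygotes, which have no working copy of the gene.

I would change the mothers before changing which daughters are counted. This sterility reportedly needs mes-3/+; fem-2(ts) mothers, and with them roughly three-quarters of heterozygous daughters should be sterile too. A working zygotic copy is thus a poor first explanation for her rehearsal.

She should take both parents from mes-3(bn35)/hT2-GFP; fem-2(b245ts), kept at 15 °C. After shifting L4 hermaphrodites to 24 °C, she should pick their GFP-positive daughters and confirm that they cannot self. These are mated to GFP-negative males raised at 15 °C, with heterozygous brothers as control fathers. Mating and rearing stay at 15 °C, even though that takes longer. Before term, three independent runs should show high sterility from unmarked sperm and little in controls, within each offspring genotype.

The evidence for the background requirement is thin, and cool rearing is not proven essential. She can test each shortcut separately beside the working cross, keeping the mothers' temperature history unchanged. The handout should state the maternal genotype and temperatures and make no claim about wild-type worms.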